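When anything unexpected is counted as real, routine errors swell the count of rare things.

Programs that sort pooled cells by sample tags treat a second tag as evidence of a second cell. At high sequencing depth, some discard many good single cells, possibly because faint contamination crosses their threshold.

Variant callers treat differences from a reference as mutations. In repetitive plant genomes, reads with no counterpart in the reference align to similar sequences elsewhere, creating clusters of false variants.

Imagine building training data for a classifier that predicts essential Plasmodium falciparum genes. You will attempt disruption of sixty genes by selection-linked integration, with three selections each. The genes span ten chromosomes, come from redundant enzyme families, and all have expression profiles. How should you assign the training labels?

The positive class is small here, so mistakes leaking from the large negative class can overwhelm it.

- Dispensable genes match the single cells and unchanged bases.
- Absent integrants match the extra tags and mismatches.
- Construct and locus problems create the false calls.

If about one dispensable gene in six fails, a rough estimate, three essential genes would come with nine or ten false positives. The classifier might mainly learn integration difficulty.

Label verified, growing disruptions "Dispensable in vitro". Label failures "Undetermined" and withhold them from training. To resolve one, use DiCre excision, verify it by PCR, and monitor about four cycles against mock treatment. Admit it as "Essential" only if proliferation ceases.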